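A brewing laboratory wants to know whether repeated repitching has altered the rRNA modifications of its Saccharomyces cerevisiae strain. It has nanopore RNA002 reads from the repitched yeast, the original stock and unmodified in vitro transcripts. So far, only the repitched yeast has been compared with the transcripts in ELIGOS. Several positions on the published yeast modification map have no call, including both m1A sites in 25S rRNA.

The interpretation follows from what produces a call. Suppose a position is misread with probability u when unmodified and m when modified. If a fraction f of molecules is modified, a simple model gives the native error rate as e = u + f(m − u). ELIGOS assesses the odds ratio, [e/(1 − e)]/[u/(1 − u)].

This ratio approaches one either when f approaches zero or when m is close to u. A published map cannot separate those cases. Nor can chemical class, because m and u depend on neighbouring bases. In E. coli, for example, this workflow normally detects m6A2030 and misses m6A1618, so only a missing A2030 call suggests reduced methylation. Findings differ among laboratories, and yeast needs its own check.

1. Analyse the original stock identically. This is the decisive step, because a call there shows that m differs detectably from u at that site.
2. Cutoffs determine what is visible, so start with an odds ratio of at least 2.5 and an adjusted P no greater than 0.00001, then tune on the stock's known sites.
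3. The pore senses several bases together, so inspect about five nucleotides on either side without counting neighbouring calls as new sites.
4. Without a stock call or adequate coverage, absence says nothing about f, so report the site as undetermined. Otherwise, report a candidate loss or reduction, deciding separately for each m1A.
5. Compare the candidates' error rates. A value near u supports loss, one between u and the stock's suggests partial modification, and one near the stock's suggests a threshold artefact. The model is too rough to give exact fractions.
6. Errors are indirect evidence, so examine the responsible gene and promoter, and confirm by oligonucleotide mass spectrometry, ideally with knockout and complemented controls. Mass spectrometry can also address the undetermined sites.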